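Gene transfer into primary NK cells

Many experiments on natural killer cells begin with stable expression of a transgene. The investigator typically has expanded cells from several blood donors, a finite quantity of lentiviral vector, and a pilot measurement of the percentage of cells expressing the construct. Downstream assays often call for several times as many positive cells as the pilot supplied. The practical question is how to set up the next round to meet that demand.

The customary remedy is a higher vector dose or a commercial enhancer, but both leave the cells in medium too thin for efficient transduction. Yield rises much less than proportionally with dose. By contrast, increasing viscosity from the usual 0.8 centipoise (cP) to about 3 cP gives an approximately five- to eightfold improvement, with no apparent cost to survival, growth or cytotoxicity. Vectofusin-1, RetroNectin and LentiBOOST are less effective, and enhancers are redundant once the medium is thickened.

**Vector.** The baboon endogenous virus (BaEV) envelope should be used, since the effect appears to depend on abundant receptors. VSV-G, whose receptor is sparse on NK cells, benefits little. Titres are determined on NK cells, as HEK293T values misrepresent both envelopes.

**Calibration.** A 3% stock of methylcellulose (about 56 kDa) is prepared in basal medium. Dilutions spanning 0.1–0.8% are timed in a capillary viscometer at 37°C:

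Viscosity (cP) ≈ 0.69 × sample time / water time

The relationship with concentration is nonlinear and varies with grade, so the concentration giving 3 cP is interpolated from log viscosity. Accuracy matters because overshooting reduces the benefit.

**Transduction.** Each well of a 96-well plate receives 100,000 cells expanded for one week, vector, culture medium, IL-2 at 100 U/mL and methylcellulose, in about 200 µL altogether:

Stock volume = total volume × required concentration / stock concentration

The cells are washed in warm medium after 24 hours and returned to culture. Longer exposure offers no advantage.

**Validation.** Donor-matched cells are compared in ordinary medium and at several viscosities around the optimum, in the intended vessel and then at decreasing vector doses. Viability and the percentage and number of live positive cells are recorded after about nine days, when pseudotransduction has subsided, and target killing is verified. Such checks are necessary because support for the method comes from few donors. Clinical-scale use is untested, and an advantage over spinoculation has not been established.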